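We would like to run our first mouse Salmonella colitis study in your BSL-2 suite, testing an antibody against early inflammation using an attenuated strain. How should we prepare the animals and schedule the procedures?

We'd suggest ampicillin pretreatment, if your strain is resistant, followed by oral infection, with necropsy at 24 hours. With SPI-2 mutants such as ssaV, the usual streptomycin can leave mice well colonized but barely inflamed at that point, giving your antibody little to reduce. First, have your animal and biosafety approvals cover the strain, antibiotic, antibody and fasting, and complete suite and gavage training. Please send us the strain's genotype and resistance profile. It needs resistance to the pretreatment and intact SPI-1 invasion genes, so an SL1344 ssaV mutant already carrying an ampicillin marker suits well. If yours is only streptomycin resistant, pilot 20 mg streptomycin instead.

Bring in SPF C57BL/6 mice aged 8 to 12 weeks at least a week ahead, balance sexes, and randomize treatments across several cages. Six to eight per infected group is a reasonable start, comparing antibody with a matched isotype control, plus three or four mice given the same antibiotic alone. The response varies with the microbiota, so run a small pilot first to confirm that your strain causes colitis and help set final numbers. Look for cecal inflammation on histology and day-one lipocalin-2 well above 200 ng/g.

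On day minus one, record weights, collect baseline feces, withdraw food for four hours, and gavage 20 mg ampicillin sodium salt in 50 µL sterile water. Give the antibody that day too, so that it has time to distribute. About 10 mg/kg intraperitoneally of a low-endotoxin preparation is usual if you have no dosing data. On day zero, 24 hours after pretreatment and following another four-hour fast, gavage about 5 × 10^7 CFU of washed, late-log bacteria in 100 µL PBS. Return food and back-plate the inoculum.

On day one, collect cecum for weight, blinded histology and cytokine RNA, and feces for lipocalin-2. Plate cecal contents, mesenteric nodes and spleen to distinguish reduced inflammation from reduced colonization and to detect increased spread. Choose 8 to 12 hours instead if your target acts at onset, or 48 hours if you dose after infection. Weigh daily and check the mice twice daily against your humane endpoints, since blocking inflammation can worsen even an attenuated infection.

Book the suite for three consecutive days, or four for a 48-hour endpoint, and treat bedding and carcasses as infectious. Stagger infections and alternate groups at necropsy so that every mouse is sampled after the same interval.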